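When does repeating an experiment merely repeat its error? Consider antibiotics tested on bacteria in short tubes implanted under rodent skin. Tissue plugs the tubes and probably restricts drug entry, so an active compound can fail in animal after animal. Splitting the tubes lengthwise can uncover its effect.

Or consider dating a gene's first activity by staining RNA in whole mouse embryos. Faint expression in the compact facial tissue can be missed, possibly because probes enter it poorly, and additional embryos then support the same late date. Each replicate inherits the same problem of access.

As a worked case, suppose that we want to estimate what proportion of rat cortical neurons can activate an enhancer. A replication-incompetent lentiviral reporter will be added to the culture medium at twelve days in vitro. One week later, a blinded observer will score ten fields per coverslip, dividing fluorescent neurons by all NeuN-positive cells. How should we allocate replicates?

The denominator includes every cell, whereas the numerator includes only cells that the reagent reached. Any intervening layer therefore lowers the ratio in all replicates alike. The vector corresponds to the drug or probe, and the neurons' hyaluronan-rich matrix to the plug or facial tissue. More coverslips would narrow the confidence interval around an underestimate, making the enhancer look more selective than it is.

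The first replicates should therefore go to delivery. Vector alone misses transducible neurons, apparently because the matrix limits access, and hyaluronidase at 10–30 U/mL recovers some of them without detectable extra death. Divide each of about three independent preparations among 0, 10 and 30 U/mL. Add fresh enzyme from a threefold stock in complete medium, follow with vector, and leave both for at least 48 hours.

Digestion does not expose every target as sectioning might, and it could alter the living cells' behaviour. Include a constitutive second colour in the vector, score enhancer activity among transduced neurons, and check that the enzyme leaves that activity unchanged. Then size the main experiment from the variation between preparations at the chosen dose.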